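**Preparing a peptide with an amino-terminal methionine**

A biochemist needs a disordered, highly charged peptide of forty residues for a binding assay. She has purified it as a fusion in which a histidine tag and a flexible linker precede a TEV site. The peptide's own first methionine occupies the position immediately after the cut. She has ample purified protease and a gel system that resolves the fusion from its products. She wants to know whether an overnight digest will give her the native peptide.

The usual first choice is to add plenty of TEV protease and incubate overnight, and that choice is sound here. The enzyme generally accepts methionine at P1′, the residue following the cut, when it can reach the site easily.

Trouble arises when cleavage is already slow, particularly inside cells with a folded domain directly beside the site. Much of the substrate can then survive overnight, and exchanging glycine for methionine can almost stop the reaction. Such constructs call for glycine followed by a charged spacer.

This peptide is disordered, however, so there is no neighboring fold to obstruct the enzyme. The biochemist also controls the enzyme concentration in the tube. Adding glycine and a spacer would merely spoil the native end she needs.

She should save an undigested sample, run the digest with excess protease in a standard TEV buffer, and compare the samples on her gel, as for any new substrate. Once the fusion band has disappeared, she can remove the tag and protease and confirm the peptide by mass spectrometry.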